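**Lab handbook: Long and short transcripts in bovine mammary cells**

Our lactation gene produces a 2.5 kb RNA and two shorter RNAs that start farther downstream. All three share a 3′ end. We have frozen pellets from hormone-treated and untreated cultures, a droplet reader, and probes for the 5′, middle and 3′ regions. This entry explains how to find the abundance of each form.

Identify each form by the regions that share a droplet. This requires one continuous cDNA per RNA. Routine hexamer priming splits long transcripts, which are then counted as short ones.

1. **Extract cold, without vortexing.** Aim for an RNA integrity number above 9, because breakage inflates 3′-only counts.
2. **Design a single gene-specific reverse transcription primer just downstream of the most 3′ amplicon.** This is the central choice. Pooled reverse primers also split transcripts, and oligo(dT) would need separate validation.
3. **Copy about 500 ng of DNase-treated RNA in a tube with SuperScript IV.** Its processivity can keep regions connected over nearly 3 kb.
4. **Run a cDNA dilution series.** Keep fewer than 20% of droplets positive for any target, so that unrelated pieces seldom meet.
5. **Assemble 20 µL reactions.** Use 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. For probes sharing a dye, use 250 and 500 nM to separate the clusters.
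6. **Generate droplets, seal, cycle and count.** Complete molecules per droplet approximate −ln(1 − f), where f is the triple-positive fraction of all droplets. Divide by droplet volume and correct for dilution. A complete share that drops on further dilution suggests chance sharing.
7. **Check full-length DNA, then full-length synthetic RNA.** Aim for under about 6% partial patterns with DNA. Compare the RNA's Poisson-corrected intact fraction with electrophoresis, because enzyme stops imitate short forms.
8. **Knock down the long form.** Short-form counts should hold steady if they are real.

Always complete these controls before trusting samples. Both one-step and two-step workflows can make intact RNA appear broken, and results vary between labs for unknown reasons. This recipe's absolute conversion efficiency is unknown, and other tissues or longer spans need validation. It misses molecules lacking the priming site and verifies nothing beyond that site or the 5′ assay.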